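The job of GAL80 in fly genetics is to keep an introduced gene silent in chosen neurons. Some of them express it anyway, probably because the repressor is outnumbered, so an effect that survives may come from the very cells supposedly excluded. Any experiment by subtraction can acquit its target if the subtraction is incomplete.

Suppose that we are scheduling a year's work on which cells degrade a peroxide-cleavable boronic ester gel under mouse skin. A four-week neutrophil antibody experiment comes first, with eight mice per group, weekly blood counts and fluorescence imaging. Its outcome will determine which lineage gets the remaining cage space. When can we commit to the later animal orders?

This schedule hangs on one subtraction. The antibody stands where GAL80 does, and neutrophils that still enter the gel are the unsilenced neurons. With hyaluronic acid, such a remnant probably explains why depletion does little although loss of the oxidative burst essentially stops breakdown. If our gel behaves likewise, we could give the year to the wrong lineage, however many replicates we ran.

Unaltered degradation under antibody is no ground for crediting other cells, so commit only after these steps.

1. Reserve extra mice for explant neutrophil counts on day 1 and near the control half-life.
2. Order burst-deficient gp91phox mutants and matched controls now, allowing at least two months of imaging.
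3. Book irradiation and stem cell transplantation, with sampling during any plateau and as breakdown starts.
4. Keep neutrophils in the programme if the mutants retain their gels and breakdown follows neutrophil recovery.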